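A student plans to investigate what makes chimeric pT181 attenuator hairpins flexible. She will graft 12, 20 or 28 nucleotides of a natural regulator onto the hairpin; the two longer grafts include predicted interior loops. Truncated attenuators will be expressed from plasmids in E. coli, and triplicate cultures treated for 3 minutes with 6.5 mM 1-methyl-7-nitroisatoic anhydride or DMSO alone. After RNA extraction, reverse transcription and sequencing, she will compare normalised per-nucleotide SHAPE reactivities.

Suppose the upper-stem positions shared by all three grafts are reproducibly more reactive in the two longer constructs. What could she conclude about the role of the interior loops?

The interior loops arrive together with extra graft length, so either might seem able to explain the result. However, SHAPE reports local nucleotide flexibility, and length by itself does not loosen a helix. Adding well-paired stem should stabilise neighbouring pairs, leaving their reactivity unchanged or lower. Interior loops interrupt stacking and let nearby pairs open more often, which pushes in the observed direction. Because she compares the same positions, she is also not simply counting additional unpaired nucleotides.

She can reasonably conclude that the interior loops are the likely cause of increased upper-stem flexibility in cells. Mutations that close the loops at constant length would confirm that assignment directly.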